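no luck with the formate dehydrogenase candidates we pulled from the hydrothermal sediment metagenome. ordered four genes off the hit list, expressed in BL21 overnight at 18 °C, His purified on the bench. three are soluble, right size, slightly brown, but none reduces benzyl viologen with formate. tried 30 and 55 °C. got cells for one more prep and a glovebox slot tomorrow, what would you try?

My best bet is a missing or damaged molybdenum/tungsten cofactor. BL21 is poor at molybdate uptake and anaerobic metalloenzyme maturation, and brown colour only suggests iron-sulfur clusters. Oxygen damage comes next, then wrong annotation or missing partner subunits.

1. Tonight, align all four candidates with characterised enzymes and the complex I subunit NuoG, which can pass as formate dehydrogenase in searches and is also brown, but lacks the cofactor and its ligand. Pick one with that ligand (the active-site Cys or Sec), adjacent His and conserved Arg, ideally with fdhD nearby rather than nuo genes. Favour Cys, since E. coli rarely decodes foreign Sec signals. If none has the ligand, save your cells and rescreen the hit list.
2. If you can still grow the cells, do so anaerobically with 1 mM molybdate. An existing pellet mainly tests oxygen damage.
3. Lyse in the box in degassed buffer with 10 mM nitrate as a stabiliser, and assay lysate before purifying.
4. Use 20 mM formate and 2 mM benzyl viologen at pH 7.5, tinted faintly blue with dithionite, at both temperatures. Include no-formate and empty-host controls, since box hydrogen can cause background. Anaerobically grown K-12 makes a good positive control.

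If the lysate works, purify anaerobically. If not, send your existing protein for Mo/W analysis by ICP-MS. Absent metal despite an intact ligand means moving to a K-12 host such as MC1061, with a compatible promoter and coexpressed FdhD, comparing molybdate with tungstate. If metal is present, suspect missing cofactor sulfuration, missing partners or another substrate, such as nitrate.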